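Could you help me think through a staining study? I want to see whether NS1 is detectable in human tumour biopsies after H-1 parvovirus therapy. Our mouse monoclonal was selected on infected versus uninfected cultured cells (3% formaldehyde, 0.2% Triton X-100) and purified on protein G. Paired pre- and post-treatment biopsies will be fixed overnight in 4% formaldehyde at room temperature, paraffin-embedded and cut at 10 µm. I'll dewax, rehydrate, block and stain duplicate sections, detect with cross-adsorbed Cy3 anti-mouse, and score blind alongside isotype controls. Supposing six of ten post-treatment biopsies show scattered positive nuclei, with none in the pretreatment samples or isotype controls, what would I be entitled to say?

My first thought is that an epitope accessible in briefly fixed cultured cells may be masked after overnight formaldehyde and paraffin embedding, especially as you list no antigen retrieval. That could hide a great deal of NS1, but it wouldn't create positive nuclei only after treatment. It therefore weakens the four negatives without undermining the six positives.

Could treatment itself produce a false signal? Necrosis and inflammation bring autofluorescence and nonspecific binding, but those should also appear in the isotype sections from the same biopsies, and they rarely look like discrete nuclei. The antibody might instead recognise an induced host protein, since screening infected against uninfected cells doesn't itself identify the antigen. Taking this to be an established anti-NS1 clone, I find that unlikely, particularly as NS1 is nuclear. If its target has never been confirmed, staining NS1-transfected cells would settle it.

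I think you could say that nuclear NS1 immunoreactivity was detectable in six of ten post-treatment biopsies and absent before treatment, supporting viral gene expression in the sampled tissue. I wouldn't call the other four uninfected, given masking and patchy sampling. Nor would this alone show infectious virus production, clinical benefit or, without morphology or a co-stain, that the positive cells are malignant.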